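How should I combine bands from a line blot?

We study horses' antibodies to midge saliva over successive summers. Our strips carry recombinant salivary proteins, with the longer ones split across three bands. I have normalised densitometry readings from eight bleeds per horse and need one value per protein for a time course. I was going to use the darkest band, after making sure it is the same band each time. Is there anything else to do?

Yes, check whether the three bands change together. A band that is fully developed at the first bleed can remain darkest throughout while the other two strengthen. You would see a consistent winner and wrongly conclude that nothing happened.

Log your readings. Within each horse, correlate bands 1 and 2, 1 and 3, and 2 and 3 across bleeds, then average over pairs and horses. Be suspicious of strongly stained proteins that agree no better than those near background. Plot their bands over time and check whether the raw densities are at the strip's or scanner's limit.

If the darkest band holds steady while the others change, use (log band 1 + log band 2 + log band 3)/3 for every bleed. Keep the dark band, as it may well reflect real binding. You will see two thirds of any change shared by the other two, so also report them separately if the trend remains faint.

Your plan is fine for parallel bands or a single unsaturated responder. The evidence for masking is limited and comes from arrays, so go by your own curves.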